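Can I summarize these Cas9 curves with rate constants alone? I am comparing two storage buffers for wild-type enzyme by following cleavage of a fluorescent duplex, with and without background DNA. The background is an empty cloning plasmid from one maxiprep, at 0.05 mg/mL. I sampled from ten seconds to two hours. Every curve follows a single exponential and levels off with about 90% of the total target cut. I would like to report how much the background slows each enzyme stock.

Yes, compare the rates. Rates alone mislead when competitor lowers the plateau, as a heavy dose of sheared genomic DNA can do while barely changing the fast rate relative to an equal mass of plasmid. Switching competitors therefore calls for separate titrations. Your background is one plasmid preparation at one dose, and your unnormalized plateaus match the controls, so neither concern applies. Fit Y = A(1 − exp(−kt)), divide each stock's rate without plasmid by its rate with plasmid, and report those ratios with replicate errors and the shared plateau.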